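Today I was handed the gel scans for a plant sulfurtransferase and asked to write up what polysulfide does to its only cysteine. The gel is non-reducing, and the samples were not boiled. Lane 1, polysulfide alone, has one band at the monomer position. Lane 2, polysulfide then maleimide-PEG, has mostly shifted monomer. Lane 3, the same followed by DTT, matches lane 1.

A reversible shift can mislead when polysulfide has first linked two subunits and the label then breaks them apart. That would require a dimer in the treated protein before labeling, and lane 1 shows only monomer. With a single cysteine, an internal bridge is impossible too.

I can read this gel the usual way. PEG attached directly to a cysteine thiol would stay on in DTT, so its removal indicates attachment through added sulfur. I will write that the results support a persulfide or longer sulfur chain on that cysteine.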